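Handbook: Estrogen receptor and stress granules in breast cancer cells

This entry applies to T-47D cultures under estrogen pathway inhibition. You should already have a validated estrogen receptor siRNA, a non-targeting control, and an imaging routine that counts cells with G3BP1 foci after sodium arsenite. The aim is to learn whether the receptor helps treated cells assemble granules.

1. Pretreat with inhibitor or vehicle for 24 hours, because receptor blockade can lower the threshold for assembly.
2. Calibrate the stress, which matters most. Give control-siRNA cells 0, 10, 20, 50 or 100 µM arsenite for an hour. Take the lowest dose giving clear granules with inhibitor while either treatment alone stays at background. The customary 500 µM can mask a supporting factor.
3. At that dose, compare inhibitor-treated knockdown and control wells at 30, 60 and 75 minutes. Expect knockdown cells to lag and then catch up, so a single late fixation would miss the effect.
4. Describe a closing gap as a delay, since it does not show that the receptor is essential.
5. Confirm unchanged granule protein levels and assembly at high arsenite, to exclude a general defect.
6. Repeat with another siRNA, and adjust times to your controls. The starting values, about 20 µM and 30–60 minutes, are borrowed from androgen receptor work in one enzalutamide-treated prostate line and may differ here.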